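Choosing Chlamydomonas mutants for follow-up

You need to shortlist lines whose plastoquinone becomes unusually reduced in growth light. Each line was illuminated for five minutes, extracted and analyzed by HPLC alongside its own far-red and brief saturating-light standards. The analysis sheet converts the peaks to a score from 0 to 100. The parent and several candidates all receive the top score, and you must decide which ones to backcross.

**Likely cause.** The sheet may be creating ties by capping scores. Thirty seconds of saturating light reduces the quickly accessible plastoquinone, roughly half the total. Several minutes of ordinary light can reach about two-thirds, probably because plastoquinol exchanges with stores. A matching DBMIB control does not make the brief standard a maximum.

**Remedy.** Return to the peak areas and calculate F as untreated plastoquinol divided by plastoquinol in an equal aliquot reduced with 5 mM NaBH₄. Compare the lines on F at the same illumination time, listing each line's oxidized and reduced standards, F_ox and F_red, beside it.

Then recalculate 100 × (F − F_ox)/(F_red − F_ox) without a cap. Treat this as a supporting index, since a line can score higher merely because its standards lie closer together. Include the uncertainty of both standards.

**Before backcrossing.** Repeat promising lines over several exposure times and measure total plastoquinone per cell. Exchange has only been inferred, and this helps separate recruitment of existing plastoquinone from new synthesis.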